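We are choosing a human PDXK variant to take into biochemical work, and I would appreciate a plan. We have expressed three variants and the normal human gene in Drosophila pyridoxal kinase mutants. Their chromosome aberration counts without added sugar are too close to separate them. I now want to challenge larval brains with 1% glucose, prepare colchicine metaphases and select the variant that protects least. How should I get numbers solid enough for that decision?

Build the comparison around a medium containing tyrosine. In the uncomplemented mutant, glucose leaves something like 40% of mitotic cells with spindles after standard colchicine, although wild-type cells lose theirs. A weak variant might behave similarly, so your most interesting line could arrest worst despite identical handling. Tyrosine removes about half of the mutant's resistance with no apparent change in breakage.

Do not use pyridoxal phosphate to even out the arrest. At 1 mM it helps, but it also suppresses breakage by supplying the enzyme's product, which could conceal the differences between variants. Keep it as a separate rescue control.

1. Make 0.7% NaCl containing 1.7 mM tyrosine (0.31 mg/mL) and 10% fetal bovine serum. Tyrosine dissolves poorly, so stir it into warm saline and add serum after cooling.
2. Run every line, including wild type and the uncomplemented mutant, with and without 1% glucose. Keep tyrosine present throughout.
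3. Hold brains in 2 mL at 25°C. After 2.5 hours, bring the same dish to 10 µM colchicine. Wait another 90 minutes, then apply hypotonic treatment and fix.
4. Aim to score 800 metaphases per group, using no fewer than eight brains. Compute 100 × aberrations / metaphases per brain. If shattering defeats counting, use the percentage of aberrant cells everywhere.
5. Note any anaphases, and immunostain companion brains for tubulin. Divide spindle-bearing mitotic cells by all mitotic cells, expecting some residual resistance.
6. Include glucose-treated mutants without tyrosine and compare their breakage and spindles. The supporting evidence is modest and comes from a single allele, so repeat this check in your leading variant.

Choose the variant with the greatest excess breakage in glucose over the normal human gene, provided the difference stands out from variation among brains. Your sugar-free counts remain valid and needed no tyrosine.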